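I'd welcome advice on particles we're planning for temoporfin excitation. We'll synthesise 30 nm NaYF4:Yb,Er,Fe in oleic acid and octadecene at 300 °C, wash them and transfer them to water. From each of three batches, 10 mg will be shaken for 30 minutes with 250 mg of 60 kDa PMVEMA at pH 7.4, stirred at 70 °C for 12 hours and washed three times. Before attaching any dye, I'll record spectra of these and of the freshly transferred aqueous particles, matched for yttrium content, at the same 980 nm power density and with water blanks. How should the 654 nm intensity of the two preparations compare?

Heating particles with excess polycarboxylate is an approach familiar from robust oxides such as iron oxide. It relies on the surface binding carboxylates, the core surviving hot water, and the useful property tolerating a change of surface. Your particles certainly bind carboxylates, but the other two conditions deserve a look.

NaYF4 is slightly soluble, and you have roughly sixty carboxyl groups per rare-earth ion for 12 hours at 70 °C, so some etching is plausible. However, severe dissolution is mainly a problem at high dilution or in phosphate, which precipitates the released ions. At a typical working concentration near a milligram per millilitre, accumulating fluoride opposes further dissolution, and adsorbed polymer offers some protection. Even losing a fifth of the mass would only shrink 30 nm particles to about 28 nm. Washing removes dissolved material and matching yttrium corrects for the loss, leaving a modest size effect. A severalfold drop would need much deeper erosion, which I think is unlikely unless you use a very large volume or phosphate buffer.

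The polymer could also quench surface ions through its vibrations. But your reference particles are already in water, whose O–H groups strongly quench excited ytterbium and erbium, so both preparations have already paid the main penalty. PMVEMA replaces some surface water with carboxylates while remaining hydrated itself, and it has no appreciable electronic absorption at 654 or 980 nm. That should produce only a small change in either direction.

I would expect the two preparations to give similar 654 nm intensities, roughly within a few tens of percent, with the coated particles perhaps slightly dimmer. Your comparison is suitable as planned, and the coating should leave most of the red emission available for temoporfin.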